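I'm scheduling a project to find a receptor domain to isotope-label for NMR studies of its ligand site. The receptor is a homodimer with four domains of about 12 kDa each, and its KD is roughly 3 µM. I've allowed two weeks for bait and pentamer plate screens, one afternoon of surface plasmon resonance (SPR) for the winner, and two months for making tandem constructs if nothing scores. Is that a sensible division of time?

Size is the usual anxiety with NMR, but any of your 12 kDa domains is comfortably small enough.

I would look instead at the branch in your calendar, where an expensive decision follows from one kind of negative result on disassembled material. A component may stop registering in an assay once it leaves its complex, while remaining able to bind. Unless rejected components get an independent test, everything downstream inherits the mistake. For you, an empty plate would trigger two months of cloning, followed by labelling a protein twice the size, when a suitable domain might already be in the freezer.

Single domains from a homodimer can score negative as both bait and pentameric prey despite having near-intact affinity when immobilised for SPR. This may involve fragments pairing on the chip, but the cause is unsettled and the evidence narrow.

Replace the afternoon with several days of SPR covering all four domains, and keep the booking even if nothing scores. Capture each biotinylated domain and the intact ectodomain at the molar equivalent of about 150 response units of tag-only reference. Schedule gel filtration of monomeric ligand immediately before duplicate injections spanning 0.3 to 30 µM. Leave a day for retesting negatives at higher density, and another session for independent preparations. Label the domain that shows specific, saturable binding near the intact KD. Release the two months for tandems or forced dimers only if every domain fails SPR too, and you have checked folding and oligomeric state.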